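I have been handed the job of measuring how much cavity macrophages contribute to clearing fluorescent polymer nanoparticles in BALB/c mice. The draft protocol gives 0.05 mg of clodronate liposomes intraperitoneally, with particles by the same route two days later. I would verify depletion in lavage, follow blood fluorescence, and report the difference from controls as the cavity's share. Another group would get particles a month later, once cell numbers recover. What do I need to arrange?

I need liver samples above all, because Kupffer cells capture circulating particles. In C57BL/6 mice, 0.0625 mg of Liposoma liposomes given this way wipes out most of them in a day. Our strain and smaller dose might behave otherwise, but an empty lavage would look identical either way.

Before using any particles, I will give four mice liposomes and four PBS, then count total and TIM4-positive macrophages in liver, omentum and lavage at 24 hours.

The one-month group needs TIM4 staining as well. A depleted liver fills up with TIM4-negative Kupffer cells, which I think descend from monocytes. My gate must retain them, and I cannot read restored numbers as restoration of the original population.

To pursue the cavity's role, I can transfer 100,000–200,000 purified congenic cavity macrophages intraperitoneally eight days after depletion and look for restored clearance. Whether that will cleanly separate the tissues is less certain, given that donors reach the omentum in depleted hosts, so I will trace them.

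I am booking the pilot first. If Kupffer cells fall, I will report a multi-tissue effect on clearance.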